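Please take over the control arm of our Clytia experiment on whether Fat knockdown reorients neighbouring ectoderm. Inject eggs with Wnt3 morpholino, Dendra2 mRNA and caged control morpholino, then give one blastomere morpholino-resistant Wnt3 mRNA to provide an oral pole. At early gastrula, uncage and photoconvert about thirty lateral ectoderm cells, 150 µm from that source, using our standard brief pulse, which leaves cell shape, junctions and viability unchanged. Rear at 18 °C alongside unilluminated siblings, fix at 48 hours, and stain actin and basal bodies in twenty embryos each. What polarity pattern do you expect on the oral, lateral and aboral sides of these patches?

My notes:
My prediction depends first on whether these cells have an axis to follow. Wnt3 morphants lose global polarity, so a patch beyond the reach of the rescue could look disordered whatever I uncaged. A distance of 150 µm is substantial in this embryo, and the ligand may not travel that far. It shouldn't need to, though. Local Wnt3 supplies the orienting cue, and Frizzled and Strabismus coupling can pass alignment from cell to cell. By 48 hours at 18 °C, a rescued larva should have had time to elongate and coordinate its flanks.

Could the illumination create a boundary of its own? A wound or broken junctions might interrupt that relay and turn nearby cells, but our pulse leaves shape, junctions and viability unchanged. The released control morpholino has no target, and turning Dendra2 red has no signalling consequence. Neither event touches the ordinary Wnt3 morpholino, so the patch won't regain Wnt3 and become a second oral pole. The unilluminated siblings already cover any unexpected effect of light.

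Then there is the geometry. Thirty cells marked at early gastrula will divide and intercalate as the body lengthens, so I may find a stretched, ragged patch with diluted red signal. That alters its outline without giving its neighbours a new direction. The rescued pole will also arise wherever the injected blastomere's descendants sit, which makes oral mean towards that source in each larva. Actin outlines and basal body positions will give me direction as well as alignment.

I expect the same polarity on the oral, lateral and aboral sides, continuous through the patch, with basal bodies displaced towards each cell's oral edge. Oral neighbours will therefore point away from the patch, aboral neighbours towards it, and lateral neighbours alongside it, all simply following the body axis. Scatter should resemble that in the siblings, with no reproducible reversal or swirl. I'm quite confident of this and will run the arm as described.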